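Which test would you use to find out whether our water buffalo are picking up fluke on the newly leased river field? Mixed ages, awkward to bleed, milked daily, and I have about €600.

I'd use a Fasciola antibody ELISA on individual milk samples, repeated on the same animals to see whether negatives turn positive. It needs no bleeding, and antibodies appear about two to four weeks after infection. They also persist for months after cure, so a single positive or a bulk tank result can't implicate the new field.

Sample about 20 milkers now, favouring the youngest, which are likeliest to be negative. Retest up to 15 negatives after about 12 weeks of grazing, and again a month after the main risk season ends (early winter in temperate Europe). At roughly €8 to €10 a test, those 50 tests cost €400 to €500, leaving something for postage and confirmation, but get a quote first. Most kits are validated for cattle, so ask the lab about buffalo milk, and look for a clear rise in readings. Freeze some of each baseline sample so that pairs can be checked on one plate.

Confirm a few conversions with faecal coproantigen ELISA, which turns positive about six to eight weeks after infection. Make that your main test if the lab can't support buffalo milk, most animals are already antibody positive, or you want to follow youngstock. Faecal sedimentation is the cheap fallback and also detects rumen fluke, but liver fluke eggs take 10 to 12 weeks to appear, or longer with F. gigantica.

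Conversions point to the field most convincingly if it is their only grazing, or if herdmates kept elsewhere stay negative. If they have already been there for over a month, initial positives could have come from either place. A negative season is reassuring, though a wetter year may differ.

Record any dosing, and speak to your vet before treating, because flukicides are restricted in milking animals.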